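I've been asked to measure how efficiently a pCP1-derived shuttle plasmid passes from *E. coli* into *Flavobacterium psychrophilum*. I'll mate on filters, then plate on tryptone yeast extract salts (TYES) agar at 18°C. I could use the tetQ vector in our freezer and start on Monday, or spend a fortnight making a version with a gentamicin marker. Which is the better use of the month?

My measurement is a count of survivors, each assumed to have gained something. A count like that also includes whatever survives without gaining anything, and if that group is large, a failed experiment looks just like a good one.

For me, that group would be recipients with no plasmid. They would push my efficiency upwards, and I could report a respectable frequency with no transfer at all.

I couldn't deduce which drug has this problem, but it is known for tetracycline. On TYES, this species can produce hundreds of colonies by days 6–7 even when the donor has no plasmid. Nobody knows why. Gentamicin selection gives true transconjugants in 3–4 days and leaves that control empty. The evidence comes from one strain, and shows cleaner selection without showing better transfer.

So I'll spend the fortnight. I'll replace the tetQ coding sequence with aac(6′)-aph(2″), keep the existing expression signals, and select at 10 µg/mL. A plasmid-free mating will run alongside, matched for cell numbers, plate batch and incubation. I'll pick while it is blank, restreak, and confirm by extraction before calculating any frequency.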